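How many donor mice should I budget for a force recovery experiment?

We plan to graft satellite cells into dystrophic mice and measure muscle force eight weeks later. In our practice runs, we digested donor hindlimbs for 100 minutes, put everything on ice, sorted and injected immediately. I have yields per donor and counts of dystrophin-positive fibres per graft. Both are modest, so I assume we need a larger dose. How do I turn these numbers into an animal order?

Change the preparation before you calculate, because both numbers probably include damage done during isolation. Within 40 minutes in warm enzyme, p38 and JNK are active, reducing survival and engraftment even in cells that never see a dish. Your ice arrives after that, and extra donors would supply more equally stressed cells.

Add fresh SB202190 (10 µM) and SP600125 (2.5 µM) to the enzyme mix and to your lysis, antibody, sort and collection buffers. A tenth of those concentrations goes in the dissection dish and washes. Replace the long incubation with two 20-minute rounds at 37 °C. Between them, draw the freed cells into ice-cold buffer with the full drug doses and renew the mix on the remaining tissue.

Then repeat your pilot alongside a DMSO-only preparation. The engraftment benefit rests on few animals, so measure it yourself and don't assume a matching gain in force. Choose your dose from that pilot. Donors needed equals grafts multiplied by cells per graft, divided by the new live yield per donor, plus a margin for losses.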